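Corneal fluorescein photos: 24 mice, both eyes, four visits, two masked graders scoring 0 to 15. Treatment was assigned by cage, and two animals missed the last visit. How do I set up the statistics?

Use a linear mixed model with cage as the experimental unit, because that is how treatment was assigned. Your power depends heavily on the number of cages, however many photos you have.

1. Enter one row per eye per visit, with cage, treatment, mouse, eye and both graders' scores.
2. Check agreement with an absolute-agreement intraclass correlation and a Bland-Altman plot, then average the graders. Average the eyes too, assuming both received the same treatment.
3. Fit treatment, categorical visit and their interaction as fixed effects, with random intercepts for cage, mouse and cage by visit. If visit one preceded treatment, use it as a covariate and model the other three. In R with lmerTest, that is `score ~ baseline + treatment*visit + (1|cage) + (1|mouse) + (1|cage:visit)`, with unique mouse IDs.
4. Use Kenward-Roger degrees of freedom, since there are few cages. Choose one primary contrast before looking, such as the final-visit difference, and report it with a 95% confidence interval using emmeans. Apply Holm correction to the other visits.
5. Keep the two incomplete mice, without carrying scores forward. The model uses their earlier visits, assuming the absences are missing at random. If they were removed for worsening eyes, rerun with pessimistic scores to see whether the conclusion holds.
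6. Inspect the residuals. A 0 to 15 total usually behaves well enough, but if scores pile up at either end, use an ordinal mixed model on the unaveraged scores, adding eye and grader terms.

As a cross-check, or if the model won't fit, calculate one mean change per cage and compare groups with a t test. Plot those cage means over the individual mice.

Count your cages per group first. With two or three, expect wide intervals. With only one, treatment cannot be separated from cage, so report the results descriptively and repeat with more cages.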